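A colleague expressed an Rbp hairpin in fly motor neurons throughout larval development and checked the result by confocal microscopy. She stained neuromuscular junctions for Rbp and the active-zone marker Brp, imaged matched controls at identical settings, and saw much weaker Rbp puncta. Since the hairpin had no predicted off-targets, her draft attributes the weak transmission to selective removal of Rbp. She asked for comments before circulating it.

Stain for Unc-13A next, followed by Cac and Rim, and give these results the same standing as the Rbp image. Prolonged Rbp knockdown can remove nearly as much Unc-13A as silencing unc-13 itself, which could weaken transmission on its own. Neither dim Rbp puncta nor a clean sequence search would reveal this. Sum each partner's intensity within every Brp-marked active zone and compare genotypes across animals. Keep the word "selective" only if the confidence intervals exclude meaningful partner loss. If a partner drops, describe a combined perturbation.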